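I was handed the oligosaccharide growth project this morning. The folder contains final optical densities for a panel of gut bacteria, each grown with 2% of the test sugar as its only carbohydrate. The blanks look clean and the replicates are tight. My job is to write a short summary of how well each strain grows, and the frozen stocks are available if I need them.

A quick summary could call a good grower mediocre. More sugar can mean less biomass, with 2% hiding nearly half the achievable yield, and tight replicates would never reveal that. The evidence is too limited for me to rescale these numbers, so I need measurements.

I will regrow the strains at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, using matched inocula and medium, controls and biological triplicates. After about 72 hours, I will locate each blank-corrected peak, then confirm it independently. Grades and any talk of acid limitation must wait until then.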